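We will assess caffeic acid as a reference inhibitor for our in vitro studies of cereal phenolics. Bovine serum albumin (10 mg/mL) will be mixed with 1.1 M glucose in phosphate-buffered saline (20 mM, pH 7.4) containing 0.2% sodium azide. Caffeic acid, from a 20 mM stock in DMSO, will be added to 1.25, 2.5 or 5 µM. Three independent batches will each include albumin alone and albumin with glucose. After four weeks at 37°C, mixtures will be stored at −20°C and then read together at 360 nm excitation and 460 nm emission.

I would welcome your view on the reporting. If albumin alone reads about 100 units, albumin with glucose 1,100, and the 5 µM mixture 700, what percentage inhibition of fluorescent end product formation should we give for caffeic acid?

You should report 40% inhibition at 5 µM caffeic acid. Subtracting the albumin background leaves 1,000 units of glucose-dependent fluorescence without inhibitor and 600 with it, so inhibition is 100 × (1 − 600/1,000). Using the uncorrected readings would give about 36% and understate the effect.

The controls as described contain no DMSO, which raises the question of whether the solvent contributes. However, the highest dose is a 4,000-fold dilution of the stock, leaving 0.025% DMSO, or roughly 3.5 mM. That is far too little to unfold albumin or appreciably alter the fluorescence reading. DMSO does scavenge hydroxyl radicals, but every glycation mixture already contains about 300 times as much glucose and roughly 30 mM azide, which together would intercept far more of them. The solvent is therefore not a credible cause of a 400-unit fall.

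Calculate inhibition against each batch's own controls, and give the mean and standard deviation of the three batches at each concentration, stating the four-week incubation at 37°C.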